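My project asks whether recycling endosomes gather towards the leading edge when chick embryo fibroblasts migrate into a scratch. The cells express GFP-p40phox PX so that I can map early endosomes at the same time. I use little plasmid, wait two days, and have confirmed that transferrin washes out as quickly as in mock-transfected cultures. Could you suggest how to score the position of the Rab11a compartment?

First establish that there is still a compartment to score. PX can mimic Vps34 inhibition by occupying PI3P, scattering Rab11a while transferrin washout stays normal. Using less plasmid does not guarantee protection.

This is untested as far as I know in chick cells, so compare your transfectants with untransfected neighbours, GFP alone and PX R57Q. Stain Rab11a and γ-tubulin, and inspect complete confocal stacks. If the centrosomal cluster is lost specifically with PX, switch to probe-free cells stained for EEA1. Then score the angle between the nucleus-to-cluster line and the direction of migration.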